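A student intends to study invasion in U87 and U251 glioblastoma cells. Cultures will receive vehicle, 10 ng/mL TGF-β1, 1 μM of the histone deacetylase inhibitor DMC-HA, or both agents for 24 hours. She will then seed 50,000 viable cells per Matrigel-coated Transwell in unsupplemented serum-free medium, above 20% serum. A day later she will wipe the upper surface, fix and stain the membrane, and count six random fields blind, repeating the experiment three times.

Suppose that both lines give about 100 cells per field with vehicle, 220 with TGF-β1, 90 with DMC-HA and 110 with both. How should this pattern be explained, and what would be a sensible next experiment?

Besides invasiveness, the treated cells might differ in survival or proliferation, which histone deacetylase inhibitors can reduce. However, seeding equal numbers of viable cells after treatment removes earlier losses, and a day in drug-free, initially serum-free medium allows limited division. Lingering damage would need to halve the count to explain the fall from 220 to 110, whereas DMC-HA alone lowers it by only about 10%. That penalty, applied to TGF-β1-treated cells, predicts roughly 200. Toxicity peculiar to the combination is possible, but it would have to be substantial and escape the viability count in both lines, making it unlikely.

The best explanation is that TGF-β1 induces a more invasive state that persists after withdrawal, and DMC-HA largely prevents this while barely affecting baseline invasion. TGF-β1 adds 120 cells per field without the inhibitor and only 20 with it.

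A sensible next experiment is to test for a block of the TGF-β-driven mesenchymal programme in the same four groups, measuring early SMAD2/3 phosphorylation and then Snail or Slug, N-cadherin and MMP-2 at 24 hours, with acetylated histone confirming drug action. Uncoated inserts would distinguish motility from matrix penetration, and cells replated in parallel would confirm comparable survival.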